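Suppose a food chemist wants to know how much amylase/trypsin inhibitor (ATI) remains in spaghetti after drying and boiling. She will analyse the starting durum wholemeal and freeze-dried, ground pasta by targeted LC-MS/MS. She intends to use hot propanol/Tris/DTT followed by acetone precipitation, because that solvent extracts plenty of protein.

**Does plentiful protein mean good ATI recovery?**

No. In some durum and common wheat flours, her workflow yields less measured ATI than mild ammonium bicarbonate, particularly for 0.19, 0.53 and WASI. An underestimated starting value could distort the fraction that appears to survive.

**Will bicarbonate also read higher in pasta?**

She has to find out. Processing may change the ranking, and even for flour the outcome varies by laboratory. She should take the wholemeal, dried pasta and boiled pasta through both workflows in triplicate, with labelled peptide standards. For bicarbonate, each 50 mg portion gets two 30-minute extractions at 22°C in 0.5 mL of 50 mM buffer (pH 7.8). She then vacuum-dries the combined supernatants, cleared at 3,550 × g for 25 minutes.

**How should she choose?**

She should compare total and individual ATIs per gram of dry sample, allowing for the fraction of extract processed. One workflow must serve every stage. If propanol reads at least as high for her targets throughout, she keeps it. If bicarbonate leads, she switches.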